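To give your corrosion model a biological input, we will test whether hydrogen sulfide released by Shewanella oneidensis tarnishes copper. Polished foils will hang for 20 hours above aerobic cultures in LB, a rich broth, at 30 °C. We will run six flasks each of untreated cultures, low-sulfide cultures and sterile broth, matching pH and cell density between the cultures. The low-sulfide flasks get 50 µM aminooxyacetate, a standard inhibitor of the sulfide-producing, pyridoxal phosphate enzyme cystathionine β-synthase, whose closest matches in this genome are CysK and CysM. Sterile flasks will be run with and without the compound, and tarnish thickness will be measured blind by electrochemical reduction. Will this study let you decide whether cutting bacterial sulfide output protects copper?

Would the treated flasks actually be low in sulfide? Cystathionine β-synthase produces sulfide in animals, but CysK and CysM are cysteine synthases, whose usual job is to combine sulfide with O-acetylserine. They can degrade cysteine under some conditions, yet resemblance does not establish that they are the source here. Inhibiting them could remove a sulfide sink, leaving output unchanged or even higher.

What else could supply the gas? In aerobic LB, cysteine breakdown is the likely source, and Shewanella has other enzymes for this, including methionine γ-lyase and a mercaptopyruvate sulfurtransferase route. Aminooxyacetate attacks pyridoxal phosphate enzymes broadly, so it might suppress some of that activity. However, I cannot assume that 50 µM does so in living cells for 20 hours, especially as it also reacts with keto acids such as pyruvate. Nothing in the design measures sulfide. Equal tarnish could therefore mean either that cutting sulfide does not protect copper or that sulfide was never cut, and those have opposite implications for my model.

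Could the compound or the humid air affect the foil directly? The foils hang above the liquid, and sterile flasks with and without inhibitor cover both possibilities. Might poorer growth or altered acidity mimic protection? Sulfide has a pKa near 7, so pH strongly affects how much escapes, but matching pH and cell density addresses that. Six flasks per group with blind measurement should also reveal a substantial difference. Those controls are sound, though none shows that the treatment does what its label says.

As it stands, the study would not let me decide. I am sure of that gap, though unsure which way the inhibitor will move sulfide. Before exposing any foils, measure cumulative headspace sulfide over 20 hours with and without aminooxyacetate, using zinc acetate traps and a methylene blue assay in foil-free flasks. Proceed with this treatment only if release clearly falls. Otherwise, the copper comparison needs to wait for a verified way of lowering it.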